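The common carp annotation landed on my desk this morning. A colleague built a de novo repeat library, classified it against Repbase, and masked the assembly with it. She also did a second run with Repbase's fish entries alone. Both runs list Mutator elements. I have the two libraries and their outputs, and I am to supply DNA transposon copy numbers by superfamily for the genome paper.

The agreement is tempting, but both runs took their names from one database. If an entry there is misclassified, both could assign its entire family to Mutator. I need protein evidence for each family before I add anything up.

I'll extract the contributing consensuses, translate them in six frames, and compare them with trusted transposases from diverse Mutator-like elements (MULEs), plus hAT and P elements. The entries I'm questioning stay out of that reference set. The deciding step is profile alignment to a curated DDE domain alignment: do the three catalytic residues and the blocks around them fall into place? Doubtful sequences that align go into a maximum-likelihood tree.

A family with no recognisable transposase stays unconfirmed unless its ends and target site duplications tie it to a validated one. I'll also run tBLASTn on the assembly with one transposase per MULE clade and test whatever turns up.

Only supported families enter my total. If there are none, the cell will read "none confirmed", with the raw count beneath the table. Carp could still hold remnants too old to recognise.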